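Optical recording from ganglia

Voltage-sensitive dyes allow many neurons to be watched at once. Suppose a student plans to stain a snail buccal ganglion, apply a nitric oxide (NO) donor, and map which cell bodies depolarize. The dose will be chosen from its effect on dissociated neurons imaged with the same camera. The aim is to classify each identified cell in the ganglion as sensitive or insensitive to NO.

A map made from untreated tissue can label a sensitive neuron as insensitive, because the ganglion produces NO of its own. The established example comes from electrode recordings of Helisoma B19. The donor NOC7 at 100 µM depolarizes this neuron in isolation but not in excised buccal ganglia in L-15 medium. Endogenous NO synthase activity masks the response, and inhibiting the enzyme restores about 3 mV. Changing from an electrode to a camera does nothing to remove that activity. For other neurons or donors the masking is unproven, so the following procedure is a starting point with its own control.

1. Calibrate the dye against an electrode and correct for bleaching. The system must resolve a slow change of a few millivolts.

2. Image isolated cells and ganglia at one donor dose. In culture, sample at about 30 seconds and 3 minutes to capture the early and sustained responses.

3. Before classifying any silent cell, suppress the tissue's NO production by incubating ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole. This step matters most, since better optics cannot recover a voltage change that never occurs.

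4. Hold a second set of ganglia in vehicle for the same time, with identical staining and illumination.

5. Image both sets while applying the original dose. The donor needs no synthase to release NO. A response confined to the inhibited set shows that enzyme activity was concealing it.

Such a result does not show how the concealment works. Ambient NO might already exert its full effect, or it might support an inhibitory circuit. Cadmium and low-calcium saline cannot settle the matter, because they also interfere with the imaged neuron's calcium entry.

Publish the vehicle and inhibitor maps side by side. For cells that respond in culture but remain silent despite verified enzyme block and donor access, move on to synaptic input and the effects of culturing.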